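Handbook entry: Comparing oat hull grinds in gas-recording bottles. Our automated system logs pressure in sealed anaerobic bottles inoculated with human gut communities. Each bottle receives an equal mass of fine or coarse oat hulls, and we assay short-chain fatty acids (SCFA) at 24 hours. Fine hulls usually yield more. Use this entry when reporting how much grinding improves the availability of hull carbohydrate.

Reporting the whole gain as improved availability probably overstates it. Particles that feed nothing can modestly raise SCFA, finer ones more, even after 24 hours in 5% glucose.

1. Add bottles of washed glass beads matching both grinds, at several masses from 0 to 250 mg per mL, because size and mass both matter.
2. Give these bottles, including the bead-free ones, 5% glucose, because starvation would hide the effect. Repeat at a concentration giving hull-like yields for a closer comparison.
3. Inoculate all conditions at 1% from the same five or more donors' overnight cultures, so that donor differences cancel. Incubate at 37°C for 24 hours.
4. Fit SCFA ~ bead size + bead mass + (1 | donor). Results vary between laboratories, so confirm the effect here.
5. Compare fine-minus-coarse differences for beads and hulls at similar surface area, using sphere area = 6 × mass / (density × diameter). Subtraction is approximate because shape, chemistry and carbon supply differ.
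6. Check pH in sterile and inoculated bottles and try a second material, because glass can leach alkali.

Yield matching, area matching and leaching checks remain untested precautions.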